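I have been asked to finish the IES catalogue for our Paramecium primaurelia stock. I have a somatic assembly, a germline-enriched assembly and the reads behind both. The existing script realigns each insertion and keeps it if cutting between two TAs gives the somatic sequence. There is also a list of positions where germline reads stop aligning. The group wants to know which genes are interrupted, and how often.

An aligner cannot anchor on a few retained bases, so two IESs that close together look like one insertion. Our script would generally reject both, because a single cut also removes the spacer and one retained TA. I will therefore revisit the rejects and read-only sites, reassembling where necessary. Wherever the somatic junction has two nearby TAs, even one base apart, I will seek that TA-spacer-TA inside the germline segment. I will split there if two TA-bounded deletions, each at least about 26 bp, restore the somatic sequence exactly. This procedure is unbenchmarked, so I want spanning reads too.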